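A parasitologist would naturally take a drug-treated well with no cleared patches after a week to mean that the Toxoplasma had died. Yet I read that certain DNA repair mutants survive atovaquone and merely grow slowly, producing patches by about day twelve. What I take from this is that an endpoint chosen for vigorous cases records a late response as none.

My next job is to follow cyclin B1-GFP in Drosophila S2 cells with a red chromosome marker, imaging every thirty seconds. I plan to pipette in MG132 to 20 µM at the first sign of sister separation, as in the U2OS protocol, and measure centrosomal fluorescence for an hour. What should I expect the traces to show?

I am giving the drug only the few minutes that suffice in a different cell. Any system that needs longer will give me a negative, however capable it is. Here the vanishing cyclin would be my empty well. S2 cells respond late, probably through slow uptake, so I expect fading signal and normal exit, which I could misread as cyclin loss that doesn't need the proteasome.

The parasites can be left another week, but a longer movie won't restore destroyed cyclin. I have to put the extra time in front. For S2 cells the lead is about 30–60 minutes, an empirical figure from few cells that I'll need to confirm. I'll mark many metaphases, record a baseline, add 20 µM MG132 and visit each every five minutes. Those still in metaphase after an hour will probably stay there. I'll measure the ones that separate 30–60 minutes after addition, where centrosomal cyclin should persist.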